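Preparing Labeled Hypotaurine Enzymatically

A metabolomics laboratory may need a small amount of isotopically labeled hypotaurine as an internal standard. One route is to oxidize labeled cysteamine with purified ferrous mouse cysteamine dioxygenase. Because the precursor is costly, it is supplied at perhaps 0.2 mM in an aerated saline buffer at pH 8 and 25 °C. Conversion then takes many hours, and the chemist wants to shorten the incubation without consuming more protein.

Run the conversion in 55% glycerol by volume, using 688 µL of 80% stock per milliliter, and maintain gentle aeration. With substrate this far below KM, water-based buffer alone delivers only about a seventh of the attainable rate. Glycerol is thought to favor the reactive arrangement in which cysteamine grips the iron through both sulfur and nitrogen. Small additions achieve little, and other crowders cannot replace it, since sucrose, PEG-200 and serum albumin are inhibitory. As the evidence is narrow, confirm faster product formation on a small scale, calibrating separately for each glycerol content.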